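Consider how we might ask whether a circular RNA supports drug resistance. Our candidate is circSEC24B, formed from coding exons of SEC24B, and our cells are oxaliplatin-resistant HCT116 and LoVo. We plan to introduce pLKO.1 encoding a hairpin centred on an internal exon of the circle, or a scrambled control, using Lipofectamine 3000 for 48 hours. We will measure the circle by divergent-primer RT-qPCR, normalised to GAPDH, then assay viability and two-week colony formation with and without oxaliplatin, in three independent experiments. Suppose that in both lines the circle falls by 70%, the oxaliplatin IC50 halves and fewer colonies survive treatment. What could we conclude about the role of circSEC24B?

Hairpin knockdown was developed for messenger RNAs, where an internal exon is a good target because its sequence identifies the transcript you want to remove. Your circle lacks that property. Its exons are also present in linear SEC24B mRNA, and the only sequence unique to it is the back-splice junction. A hairpin centred on an internal exon therefore matches both RNAs perfectly.

That is unlikely to be a minor side effect. The mRNA is cytoplasmic and available to the same silencing machinery, so a hairpin that removes 70% of the circle will probably remove a substantial, perhaps comparable, share of the message. SEC24B is a cargo-selecting component of the COPII coat, and reducing it could plausibly change membrane protein trafficking, stress responses and drug sensitivity enough to shift an IC50 twofold.

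Your controls would not reveal this. Divergent primers report only the circle, the scrambled hairpin targets neither RNA, and both cell lines share the same sequence overlap. Viability and colony assays could agree perfectly while both reflect loss of the protein.

You could conclude that this SEC24B-directed hairpin sensitises the cells to oxaliplatin, but you could not assign the effect to circSEC24B. The likeliest molecular outcome is that both RNAs fall, leaving either or both responsible. Redesign with two hairpins or siRNAs spanning the back-splice junction, with the junction near the centre of each guide. Confirm that the circle falls while SEC24B protein and linear mRNA, measured with primers in exons outside the circle, stay steady. Then test whether a knockdown-resistant circle restores resistance, and compare with a hairpin against an exon found only in the linear transcript. Sensitisation after selective circle depletion, reversed by rescue, would support the role you propose.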